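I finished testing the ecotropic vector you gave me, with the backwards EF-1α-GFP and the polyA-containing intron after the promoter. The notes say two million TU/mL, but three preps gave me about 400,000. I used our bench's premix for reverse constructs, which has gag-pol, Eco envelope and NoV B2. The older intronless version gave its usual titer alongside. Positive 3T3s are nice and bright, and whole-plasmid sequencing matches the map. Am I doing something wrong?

My best bet is the B2 in the premix, so leave it out for this vector. Three consistent preps, a correct sequence and a normal intronless control argue against a handling problem. B2 helps ordinary reverse vectors cope with double-stranded RNA, but here the polyA signal prevents that by cutting short the opposing EF-1α transcript in producers (so expect them to be nearly dark). With nothing left to rescue, B2 can lower titer, possibly by binding the viral RNA and hindering packaging.

It may not explain the whole gap, so package both vectors with and without B2 in three paired preps, using filler DNA to keep the other amounts constant, and titer them together. I'd expect only the intronless version to benefit from B2.

If titer stays low, check splicing. Splice sites flanking the packaging signal can compete with the intron's, so use a backbone without them. Bright positives suggest the intron is being removed, but genomes packaged unspliced would give dark proviruses. Passage those 3T3s for about ten days to dilute plasmid carryover, then PCR across the intron. A substantial unspliced band supports retention, and stronger splice sites in the intron would be the lasting fix. If it's nearly all spliced, check how the titer in the notes was measured, since spinfection, concentration or a qPCR readout could explain fivefold.

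Meanwhile, 400,000 TU/mL is workable for most mouse cell lines, and you can concentrate it five- to tenfold if you need more.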